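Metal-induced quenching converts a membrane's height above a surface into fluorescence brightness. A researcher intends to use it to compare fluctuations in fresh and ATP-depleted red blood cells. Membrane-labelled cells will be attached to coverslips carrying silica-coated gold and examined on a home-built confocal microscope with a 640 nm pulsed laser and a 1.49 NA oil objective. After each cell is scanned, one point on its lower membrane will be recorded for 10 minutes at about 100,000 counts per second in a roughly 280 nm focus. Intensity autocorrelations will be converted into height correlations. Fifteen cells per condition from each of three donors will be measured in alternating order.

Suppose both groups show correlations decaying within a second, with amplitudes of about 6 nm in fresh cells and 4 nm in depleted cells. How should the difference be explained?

A dye near gold transfers energy to the metal, so within the working range it brightens as the membrane rises and dims as it falls. With the calibration slope, the size of the intensity autocorrelation gives the height variance, and its decay gives the timescale of the motion.

Over a 10-minute recording, sideways drift or loss of focus could also change the intensity. However, these changes usually develop over tens of seconds to minutes and would appear as a slow tail or offset, whereas the measured correlations decay within a second. The gold is on the coverslip, so moving the focus does not alter the membrane's distance from it. Alternating the groups also exposes both to the same instrument behaviour. Drift is therefore not a credible explanation for the difference.

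The result means that the lower membrane fluctuates less after ATP depletion. Its amplitude falls by a third, and its variance falls from about 36 to 16 nm², a little more than half. In fresh cells, ATP supports ion pumping and the phosphorylation that regulates links between the spectrin network and the bilayer. Depletion removes any ATP-driven motion and tends to stiffen the membrane and its skeleton, leaving smaller, mainly thermal fluctuations. The amplitudes do not say how much comes from lost active forces and how much from altered mechanics, but they support the conclusion that ATP-dependent processes enhance red cell membrane fluctuations.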